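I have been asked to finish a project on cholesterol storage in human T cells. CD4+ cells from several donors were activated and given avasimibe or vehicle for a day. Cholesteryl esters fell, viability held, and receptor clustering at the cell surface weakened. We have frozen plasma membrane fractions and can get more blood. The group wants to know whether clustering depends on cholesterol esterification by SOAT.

Most people would point to lower esters in healthy cells and credit SOAT. But in these cells avasimibe also suppresses glucosylceramide synthase (GCS), raising membrane ceramide and lowering hexosylceramide roughly as much as the GCS inhibitor D-PDMP. The evidence is limited, so I'll measure both lipids in our fractions. Then I'll repeat clustering with vehicle, avasimibe, the GCS-sparing SOAT inhibitor pactimibe at matched ester depletion, and the selective GCS inhibitor eliglustat. If only pactimibe copies avasimibe, with sphingolipids unchanged, I'll favour SOAT. If only eliglustat does, I'll favour GCS. D-PDMP has too many off-target effects to decide this.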